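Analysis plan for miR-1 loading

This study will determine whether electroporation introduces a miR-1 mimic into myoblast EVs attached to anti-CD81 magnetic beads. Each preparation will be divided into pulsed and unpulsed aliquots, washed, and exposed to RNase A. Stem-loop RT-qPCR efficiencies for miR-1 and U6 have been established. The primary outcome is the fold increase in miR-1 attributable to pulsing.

Bead-adsorbed mimic survives cleanup and biases this outcome toward one. EV-beads will therefore receive 25 µg/mL poly(A) for 5 minutes ahead of the cargo. Because support for this dose is limited, unpulsed aliquots with and without carrier will test whether background decreases. We will then evaluate 0, 1 and 3 kV/cm, anticipating the most loading at 3. Enrichment will equal E^ΔCt for miR-1 divided by E^ΔCt for U6, with E the per-cycle amplification factor and ΔCt unpulsed minus pulsed. Only aliquots matched for blocking and storage will enter that calculation.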